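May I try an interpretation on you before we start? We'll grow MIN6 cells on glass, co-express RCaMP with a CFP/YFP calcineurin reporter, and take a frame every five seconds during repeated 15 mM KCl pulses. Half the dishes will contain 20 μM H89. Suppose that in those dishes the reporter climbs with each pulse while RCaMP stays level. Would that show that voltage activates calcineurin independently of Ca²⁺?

You would have a downstream response with no visible trigger. When that happens, ask whether the biology is more sensitive than the instrument, because a pathway can respond to an input too faint for you to record. Calcineurin is itself a Ca²⁺ detector, and its steps could be reporting spikes that RCaMP misses. You would be proposing a new mechanism to explain a detection limit.

Under your conditions, Ca²⁺ spikes can persist behind a level RCaMP trace. Weak binding by RCaMP is probably responsible, although the evidence is limited and uncalibrated. Test for them with YC-Nano50, which has roughly twentyfold higher affinity than early RCaMPs. Because it shares your reporter's fluorophores, express it with RCaMP in separate, reporter-free dishes. Apply identical pulses with and without H89, replenishing the drug at each washout, and make sure both indicators follow the untreated pulses. Look for reversible rises in yellow/cyan ratio that coincide with KCl and exceed buffer-only changes. If they remain under H89, report that spikes persist in parallel cells, without claiming that their amplitude is unchanged.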